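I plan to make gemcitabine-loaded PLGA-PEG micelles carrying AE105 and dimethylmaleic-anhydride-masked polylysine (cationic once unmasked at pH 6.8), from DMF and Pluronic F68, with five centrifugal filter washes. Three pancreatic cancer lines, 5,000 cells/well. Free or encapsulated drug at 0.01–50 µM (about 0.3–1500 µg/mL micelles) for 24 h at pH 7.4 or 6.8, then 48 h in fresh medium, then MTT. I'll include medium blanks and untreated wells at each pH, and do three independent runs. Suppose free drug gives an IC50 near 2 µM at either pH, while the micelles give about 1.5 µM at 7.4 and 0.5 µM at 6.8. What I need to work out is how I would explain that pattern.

Unmasked polylysine can damage membranes as well as promote uptake, so carrier toxicity could share your pH dependence. The relevant dose, though, is the one at the IC50: about 15 µg/mL micelles at pH 6.8 and 45 µg/mL at 7.4. If polylysine is roughly a tenth of the mass, the acidic IC50 involves only 1 to 2 µg/mL. It would need to kill a substantial fraction of cells to explain a threefold shift, which is unlikely for that much PEG-associated polymer. Toxicity at 1500 µg/mL is much more plausible, but would affect only the bottom of the curve.

Residual DMF and F68 should be negligible after five washes and dilution. Acidity can alter growth and MTT reduction, but you normalise at each pH, read after 48 h in fresh medium, and see no shift with free drug.

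The likeliest explanation is that mild acidity removes the dimethylmaleic mask, making the micelles cationic and increasing gemcitabine delivery, possibly aided by faster release. That gives threefold greater potency than at 7.4 and fourfold greater than free drug. I would treat 1.5 versus 2 µM as similar. Empty micelles at both pH values would confirm the carrier's small contribution, while attributing anything to AE105 requires a peptide-free comparison.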